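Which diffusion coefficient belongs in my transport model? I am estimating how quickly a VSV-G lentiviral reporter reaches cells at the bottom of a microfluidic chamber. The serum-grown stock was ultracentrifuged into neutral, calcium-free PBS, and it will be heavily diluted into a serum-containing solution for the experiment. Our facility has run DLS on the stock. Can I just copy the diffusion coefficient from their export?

DLS of this vector in serum-poor buffer often reports 400-500 nm clusters, which come apart when serum per virion rises. Since diffusion scales inversely with diameter, the stock could underestimate mobility severalfold.

Titrate serum into diluted aliquots below pH 7.4 and watch the large peak recede. Confirm that the signal then survives 0.2 µm filtration, using serum-only controls because their scattering overlaps the vector's. If your chamber's actual solution gives dispersed particles, use a single-virion diameter d of 100-150 nm in D = kT/(3πηd), where η is viscosity and kT is thermal energy.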